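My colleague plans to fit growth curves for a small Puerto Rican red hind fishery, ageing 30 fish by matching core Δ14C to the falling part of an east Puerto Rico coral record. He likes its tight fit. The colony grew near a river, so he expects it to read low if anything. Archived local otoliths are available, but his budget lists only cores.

The river guarantees nothing. The region's red hind mostly read below that coral despite its tight fit, so matching would make them too young and their growth too fast.

Add 8 to 10 local age-0 otoliths and adult edges spanning the birth years, each dated to mid-formation. Calculate age error as −mean(coral − local Δ14C) / |slope|, and inspect the differences for drift. If they drift or exceed about a year, try a reference made from local otoliths. Hold the growth fitting until that measurement is in.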